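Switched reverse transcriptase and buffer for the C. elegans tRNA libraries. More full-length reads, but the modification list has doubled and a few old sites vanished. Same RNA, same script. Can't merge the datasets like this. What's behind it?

Most likely the new RT and buffer respond differently to the same modifications.

- Better readthrough turns stops into mismatches and exposes more of the 5' end. Check whether gained sites previously had stops or poor coverage.
- Higher background error can push unmodified bases over your old cutoff. If gains are weak and scattered, reset thresholds per protocol using presumed unmodified positions.
- Vanished sites may now be copied correctly or skipped, so score stops, deletions and mismatches separately.

Start by comparing both datasets at matched coverage, with m1A58 and m1G37 as benchmarks. Call sites separately and combine the lists with protocol labels, without pooling rates. For quantitative comparisons, remake the key libraries with one protocol, adding an unmodified in vitro transcript to measure background.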